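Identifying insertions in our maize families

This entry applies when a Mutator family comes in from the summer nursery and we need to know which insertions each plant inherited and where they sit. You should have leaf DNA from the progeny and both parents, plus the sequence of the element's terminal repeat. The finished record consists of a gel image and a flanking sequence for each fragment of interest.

1. Give the outward element primer and four walkers the same 19-base tail, so one primer can reamplify everything. End each walker with ten degenerate bases and a GC-rich six-base palindrome.
2. For each walker, combine 35 ng DNA, 0.2 µM element primer and 0.4 µM walker. Choose Taq to spare the walker's 3' end.
3. Include both single-primer controls through both rounds, because only one laboratory's experience supports this procedure.
4. Cycle 20 times with annealing at 72°C to accumulate flanking strands linearly.
5. **Anneal at 60°C for two cycles, and never more than five.** This is the critical setting. Junctions need one inefficient walker event and background needs two, which probably explains why counting genomic sites exaggerates background.
6. Dilute 25-fold and run 26 two-step cycles at 72°C with 0.4 µM tail primer to make products visible.
7. Treat bands unique to the primer pair as junctions, without routine nesting. If the walker alone produces bands, shorten step 5 to one cycle.
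8. Clone before sequencing, as both ends match, and look for element sequence beyond the primer.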